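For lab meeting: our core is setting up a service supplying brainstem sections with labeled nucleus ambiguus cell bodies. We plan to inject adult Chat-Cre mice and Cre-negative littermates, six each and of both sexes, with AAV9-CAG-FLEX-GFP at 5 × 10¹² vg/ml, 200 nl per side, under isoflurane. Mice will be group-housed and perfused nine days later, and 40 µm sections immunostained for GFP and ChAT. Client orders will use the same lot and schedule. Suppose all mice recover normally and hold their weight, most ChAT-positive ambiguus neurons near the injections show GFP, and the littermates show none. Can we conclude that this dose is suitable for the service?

The dose is suitable if it reliably yields the product being supplied, which is fixed sections containing labeled ambiguus cell bodies nine days after injection. Each side receives 200 nl at 5 × 10¹² vg/ml, or 10⁹ vector genomes, an ordinary amount for a brain injection.

The first concern is toxicity. Strong CAG-driven GFP expression can injure neurons over several weeks, and damage to the ambiguus could impair swallowing and airway control. A nine-day pilot cannot exclude that later outcome, but client animals will also be perfused at nine days, so they will never reach it. Within the relevant window, normal recovery and stable weight argue against serious dysfunction, and the sections directly show ChAT-positive neurons carrying the label. The same reasoning disposes of the worry that expression has not yet peaked, since it is already sufficient on the day of collection.

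The second concern is specificity. FLEX vectors can leak, and immunostaining would amplify any weak expression, yet six Cre-negative littermates show none. Virus might also reach neighboring cholinergic cells, such as facial motor neurons, but these can be distinguished anatomically, and the service does not promise that the ambiguus is the only structure labeled. Nor does it promise every neuron along the length of the nucleus, so labeling most of those near the injections is enough.

The last concern is whether the pilot represents production. It includes both sexes, and orders will use the same lot and schedule, so there is no extrapolation across vector preparations or survival times.

Given the supposed results, there is little risk that this dose will prove unsuitable for the service as described, and the core can go ahead as planned.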